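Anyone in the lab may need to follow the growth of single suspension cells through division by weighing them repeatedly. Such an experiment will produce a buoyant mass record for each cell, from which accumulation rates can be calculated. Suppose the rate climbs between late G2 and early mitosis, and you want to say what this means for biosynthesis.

1. Reweigh with swelling inhibited by 10 µM EIPA, maintained from 1–4 hours before mitosis. In ATCC L1210 cells, swelling contributes to the climb even though translation also increases.
2. Verify blocked swelling and normal G2 growth, so that the comparison is interpretable.
3. Assay prophase translation with and without the drug, and report it separately, because weighing cannot identify protein.
4. Treat a surviving climb as more plausibly biosynthetic. If climb and translation both drop, leave the cause open. If the climb alone vanishes, report it as EIPA-sensitive and probably swelling-related.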